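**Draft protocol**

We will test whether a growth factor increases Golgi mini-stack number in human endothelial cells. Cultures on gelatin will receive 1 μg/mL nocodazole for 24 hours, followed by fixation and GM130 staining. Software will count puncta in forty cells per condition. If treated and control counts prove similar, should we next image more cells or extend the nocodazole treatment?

**Comments**

The count assumes that everything detected is a single item. When neighbours merge, the tally falls short, and additions to existing groups go unrecorded. Analyses of neural activity can likewise find too few encoded variables, probably in part because similar response clusters fuse.

Your puncta may hide paired mini-stacks. If new stacks acquire partners, you could dismiss real growth, however many cells you image. Longer treatment cannot be assumed to separate them.

About half the objects in such cells can be dimers, making counts a third too low and content per stack 1.5-fold too high. Findings vary between laboratories, so examine your existing images first.

1. Segment GM130, keeping touching pairs whole, and measure deconvolved long axes.
2. Establish single-stack length, preferably by electron microscopy, starting from 0.6 μm.
3. Divide each length by that unit and round, with a minimum of one.
4. Confirm a subset of pairs by super-resolution.
5. Compare summed stacks per cell, reporting each condition's dimer fraction.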